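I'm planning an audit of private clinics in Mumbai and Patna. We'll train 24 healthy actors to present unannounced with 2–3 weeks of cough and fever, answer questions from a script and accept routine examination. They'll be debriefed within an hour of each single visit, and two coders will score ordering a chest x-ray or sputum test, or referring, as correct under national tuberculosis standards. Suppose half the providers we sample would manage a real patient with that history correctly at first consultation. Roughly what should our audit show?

Your audit should show roughly 50% correct management, give or take sampling error.

I did wonder whether a thorough provider might decide that a healthy actor has nothing wrong and skip the tests, pulling your figure down. For that to matter, the decision would have to depend on signs the actors can't produce. But two to three weeks of cough and fever is itself the reason to investigate for tuberculosis. Real patients at that stage often look fairly well, have a clear chest on auscultation and have no fever during the consultation, so a normal examination is quite believable. Further questioning just brings out more of the scripted history, which should push a careful provider towards testing.

What would reveal that the actors are healthy is the x-ray or sputum result, and you score the order at a single visit, before any result exists. A provider who dismisses that history because the patient looks well is making the very error you want to count. I'd expect about half the visits to end in a test or referral.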